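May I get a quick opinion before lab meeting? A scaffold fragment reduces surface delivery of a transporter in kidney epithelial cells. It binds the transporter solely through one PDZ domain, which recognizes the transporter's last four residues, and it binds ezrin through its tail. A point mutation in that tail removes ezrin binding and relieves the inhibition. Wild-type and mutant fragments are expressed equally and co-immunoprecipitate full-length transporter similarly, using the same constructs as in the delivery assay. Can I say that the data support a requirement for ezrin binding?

Yes, you can. A full-length partner can give false reassurance when it is held at two or more sites, because one contact can conceal the loss of another. Your transporter is held only by its PDZ-binding end, so the co-IP already tests the contact in question, and you need no deletion panel. Show the inputs, the transporter and ezrin blots, and the delivery data together. Say that the mutation removes ezrin binding while preserving transporter association, which supports a requirement for ezrin binding in the inhibition.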